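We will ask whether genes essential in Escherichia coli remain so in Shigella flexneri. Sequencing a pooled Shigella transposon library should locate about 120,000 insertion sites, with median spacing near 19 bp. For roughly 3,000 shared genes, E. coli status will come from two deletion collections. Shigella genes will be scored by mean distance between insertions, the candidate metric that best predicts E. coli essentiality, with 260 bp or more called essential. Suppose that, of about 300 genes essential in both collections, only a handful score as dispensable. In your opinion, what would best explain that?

My first worry is circularity, since the metric was chosen for agreeing with E. coli. But how much agreement could that buy? Choosing among a few related measures of insertion density, across 3,000 genes, gives very little freedom to fit individual genes. It might move some borderline calls, but it cannot remove insertions from a gene that tolerates them.

I can check the size of that margin. With 120,000 sites in roughly 4.6 Mb, I get one per 38 bp on average, and the 19 bp median suggests some clustering. A dispensable 1 kb gene should carry roughly 25 sites, whereas an essential call allows only about three. If 50 of the 300 had become freely dispensable, most would clear that boundary severalfold under any sensible metric. Coverage only runs short for small genes, where 150 bp offers about four expected hits.

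I also wonder whether viable but sick mutants disappear from the pool. Assuming around 15 generations, a mutant growing at half speed would be depleted roughly 180-fold. That could hide some changes from lethal to severely impaired, but it would not hide genes whose loss is now well tolerated.

I think the best explanation is real conservation of essentiality. Shigella is phylogenetically within E. coli, and these genes mostly run translation, replication, division and envelope synthesis, for which substitutes rarely arise. I would inspect the handful of exceptions for insertions confined to gene ends or dispensable domains, and for second copies, before accepting even those as real changes.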